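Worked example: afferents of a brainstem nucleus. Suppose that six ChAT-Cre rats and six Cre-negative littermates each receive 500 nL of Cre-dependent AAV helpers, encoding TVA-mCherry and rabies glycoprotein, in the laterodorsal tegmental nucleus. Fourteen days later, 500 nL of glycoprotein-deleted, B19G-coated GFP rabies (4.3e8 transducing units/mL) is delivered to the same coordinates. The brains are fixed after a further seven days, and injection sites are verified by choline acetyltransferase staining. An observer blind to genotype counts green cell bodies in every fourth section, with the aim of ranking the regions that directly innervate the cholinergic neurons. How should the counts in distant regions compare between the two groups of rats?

Follow a rabies particle out of the pipette. It carries B19G, the native rabies coat, so it binds ordinary neuronal receptors and has no use for TVA. Only an EnvA coat would restrict entry to TVA-expressing cells. Within minutes to hours it enters axon terminals around the injection site, whatever their targets and whatever the rat's genotype. It then travels back to distant cell bodies, replicates and fills them with GFP well within seven days. Lacking the glycoprotein gene only prevents onward spread.

Could this direct uptake be minor? You are delivering about 200,000 units of an efficient retrograde tracer, so it should be substantial. In Cre-positive rats, some particles will also infect cholinergic cells expressing glycoprotein and cross one synapse. That may add cells, but they will look identical to the directly labelled ones, and ChAT staining at the injection site cannot separate them.

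Expect abundant distant labelling in both groups, with broadly similar counts and rankings and perhaps some excess in ChAT-Cre rats. The ranking will mainly reflect projections to the injected area as a whole. To map inputs to cholinergic neurons, use EnvA-pseudotyped, glycoprotein-deleted rabies and confirm that Cre-negative rats show almost no distant labelling.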